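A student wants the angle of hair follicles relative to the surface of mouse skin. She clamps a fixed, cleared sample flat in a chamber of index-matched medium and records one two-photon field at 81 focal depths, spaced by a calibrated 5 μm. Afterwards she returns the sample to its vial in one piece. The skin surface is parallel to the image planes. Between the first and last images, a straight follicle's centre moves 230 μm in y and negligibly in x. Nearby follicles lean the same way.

**Question 1. When can steady sideways movement through a stack give a false angle?**

It can do so in serial block-face imaging, where a section is cut away between images. Small offsets can accumulate to a few hundred microns, mainly along one axis, although adjacent planes agree well. Repeated pushing by the blade is the likely but unproven cause, and stitching each plane independently can add more offsets. The volume is sheared, so upright structures appear to lean. Such experiments need an independent reference, such as embedded fluorescent spheres whose centres reveal each plane's offset.

**Question 2. Does that concern apply to these follicles?**

It does not. The skin went back into its vial whole, so the student reached each depth by focusing alone. No blade pushed the sample between images, and her single field needed no stitching. The shared direction of the follicles is no reason for suspicion either, since neighbouring hairs normally point the same way. She can use her coordinates directly, without embedding beads or solving for offsets.

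**Question 3. How should she calculate and report the angle?**

She first marks the follicle's centre in each image and converts pixels to microns. She then finds the depth range, remembering that 81 planes enclose 80 intervals, so Δz = 80 × 5 = 400 μm. The lateral displacement is √(Δx² + Δy²), which here is 230 μm.

The angle from the surface normal is arctan(230/400), or about 30°. The follicle therefore lies at about 60° to the skin surface. To use all her marked centres, she can fit x and y against z and take arctan√(a² + b²), where a and b are the two slopes. Finally, she repeats this for the other follicles and reports the mean and spread, stating whether the angles are measured from the surface or its normal.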